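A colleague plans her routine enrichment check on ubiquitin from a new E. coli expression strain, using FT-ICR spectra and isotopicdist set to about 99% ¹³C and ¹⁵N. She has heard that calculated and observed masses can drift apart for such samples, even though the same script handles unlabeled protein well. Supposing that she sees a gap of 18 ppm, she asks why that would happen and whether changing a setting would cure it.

The effect she describes is real. At nearly full enrichment, edited isotopicdist can misplace intact protein peaks by over 15 ppm, whereas a well-calibrated 12 T FT-ICR measures labeled ubiquitin within 1 ppm. Its cause is unproven. The Fourier window, point count and monoisotopic mass may be suited to natural abundance, or the abundance edit itself may be responsible. Retuning is therefore no assured cure.

She can locate her error without explaining it. Setting both isotopes to 100% should give a lightest peak equal to the ordinary monoisotopic mass plus 1.0033548 Da times the carbon count and 0.9970349 Da times the nitrogen count. She should also compare her 99% centroids with those of js-emass. Agreement well inside 1 ppm on both points her toward the measurement or sample. A miss of roughly 1 ppm or more on either calls for js-emass, checked against the same sum.

My recommendation is to approve the plan with that verification added, and to fit both enrichments at 1 ppm, because broader matching can favor an incorrect pair.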